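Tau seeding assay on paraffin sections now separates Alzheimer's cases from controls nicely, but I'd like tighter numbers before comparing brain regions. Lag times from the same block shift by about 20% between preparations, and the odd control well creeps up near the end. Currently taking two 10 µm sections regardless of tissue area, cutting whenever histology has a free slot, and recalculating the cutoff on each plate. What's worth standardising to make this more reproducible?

Standardise tissue input first, since it is probably your largest avoidable variable and will bias regional comparisons. A 20% shift between preparations is not alarming for this kind of assay. Measure grey matter area on an adjacent stained section, macrodissect if needed, and scale the extraction volume to area times thickness. Total protein is a useful cross-check, or an alternative when area is hard to measure.

Next, fix the cutoff. Use your existing control runs to set one threshold rule and time limit, ending before the late creep, and keep the reader gain constant. Occasional late wells are usually spontaneous aggregation. Run quadruplicates, require at least two positive wells, and use each plate's controls to accept or reject the run.

Cutting time probably matters less, but batch it anyway. Discard the first few sections, change blades between blocks, and keep storage time, dewaxing and sonication consistent. Reserve one substrate lot and freeze single-use aliquots of a pooled Alzheimer's extract to run on every plate.

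Before the main study, make three preparations from one block and run them all on two days. Differences between preparations point to extraction, while a shared shift points to the plate or reagents. Then keep each donor's regions on the same plate, with positions randomised. If lag times remain too noisy, use endpoint dilution to estimate SD50 per tissue volume.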